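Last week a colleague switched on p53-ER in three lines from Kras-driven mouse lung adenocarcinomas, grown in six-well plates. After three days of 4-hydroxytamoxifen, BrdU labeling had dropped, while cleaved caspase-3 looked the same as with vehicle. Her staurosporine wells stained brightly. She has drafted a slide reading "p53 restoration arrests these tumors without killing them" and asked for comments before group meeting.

The slide goes beyond the data. Plastic can conceal p53-driven apoptosis that such cells show in Matrigel and in mice, and staurosporine does not test for that. She should repeat the experiment with Matrigel-embedded colonies, keeping monolayers beside them. After 72 hours of treatment, she should score dead / (live + dead) in intact gels and stain parallel gels for cleaved caspase-3. If both rise over vehicle, she can report apoptosis. Findings differ among labs, so her own side-by-side comparison must settle whether format matters here.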